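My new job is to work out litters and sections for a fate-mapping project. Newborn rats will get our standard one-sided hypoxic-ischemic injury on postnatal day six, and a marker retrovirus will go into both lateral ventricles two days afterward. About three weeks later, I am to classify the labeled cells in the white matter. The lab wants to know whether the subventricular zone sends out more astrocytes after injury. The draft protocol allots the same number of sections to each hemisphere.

Before fixing any numbers, I need a pilot to measure R, the labeled count on the injured side divided by the count on the other side. On this schedule the injured hemisphere comes up short, and the gap shows within 48 hours of injection. I will take a few pups then and a few at the endpoint, with hypoxia-only shams to check that the other side makes a reasonable baseline.

My first stab at a remedy will be to sample 1/R times as much injured tissue, using endpoint R. If that came out at one third, I would try three times the sections before asking for more litters.

For fates, I will use GFAP for astrocytes and GST-pi for oligodendrocytes, tallying faint and double-negative cells separately. Each fate gets a fraction and a count per matched section. The astrocyte share rises after this injury, but the lab is asking about numbers. For those I need R × (injured astrocyte fraction / contralateral astrocyte fraction), all from the same region and age. A share that rises about two and a half times means extra labeled astrocytes only when R is above roughly 0.4.

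My bet is that the injury leaves fewer dividing progenitors, the only ones this virus can label. Still, cells might be dying after infection, or less virus might be getting in. I will count EdU-positive subventricular cells on both sides in littermates on injection day and stain labeled cells for apoptosis. If the 48-hour R falls below the EdU ratio, I will look into early death and delivery. If R drops later, I will consider survival, proliferation and migration. I need those checks before suggesting that any cell changed its fate.

I will request the pilot pups now and hold the main order until I have endpoint R.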